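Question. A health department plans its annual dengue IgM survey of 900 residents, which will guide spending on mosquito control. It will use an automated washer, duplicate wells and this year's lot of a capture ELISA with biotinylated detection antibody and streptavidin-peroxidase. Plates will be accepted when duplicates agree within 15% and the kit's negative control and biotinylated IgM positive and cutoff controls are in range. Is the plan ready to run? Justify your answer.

Model answer. The acceptance rules rely on a stand-in that becomes detectable in a different way from the real target. Such a substitute tests only what the two routes have in common. A fault elsewhere silences real samples and leaves the substitute untouched, and replication merely reproduces the silence.

The routes here share capture and colour development, but only residents' IgM should need dengue antigen and detection antibody. Weakness in either would lower sensitivity without failing a plate. Ignoring false positives, apparent prevalence is true prevalence multiplied by sensitivity, so complete failure gives zero in any population, and mosquito control might be cut where it is needed. For this particular kit the bypass is an inference, which can be settled by seeing whether the controls keep their signal when both reagents are left out.

The plan is therefore not ready. The department should first try this year's lot on 8 to 10 characterised sera, including negatives and weak and strong positives, ideally alongside a lot known to work. Every survey run should then carry a negative serum and an independently confirmed, weakly positive dengue IgM serum. Residents' negatives count only if that serum reads positive. Otherwise the run must be rejected, however good the kit controls look, and its samples retested before prevalence is calculated.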